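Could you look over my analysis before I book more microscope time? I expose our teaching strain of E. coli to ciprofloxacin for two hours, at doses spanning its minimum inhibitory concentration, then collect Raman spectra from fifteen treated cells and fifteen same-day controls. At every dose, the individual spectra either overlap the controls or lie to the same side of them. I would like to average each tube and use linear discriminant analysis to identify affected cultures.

Go ahead with tube averages and the linear discriminant. Averaging misleads when some cells move up a spectral signature and others move down it, as can happen with gentamicin or amoxicillin. Your responding cells all move one way, so their changes add together, and a straight boundary is appropriate. Unchanged cells merely dilute the shift.

Background-correct and normalise each spectrum, average by tube, and subtract that day's control mean. Train on cultures with known growth outcomes, including independent untreated tubes, and assess the calls on days withheld from training.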